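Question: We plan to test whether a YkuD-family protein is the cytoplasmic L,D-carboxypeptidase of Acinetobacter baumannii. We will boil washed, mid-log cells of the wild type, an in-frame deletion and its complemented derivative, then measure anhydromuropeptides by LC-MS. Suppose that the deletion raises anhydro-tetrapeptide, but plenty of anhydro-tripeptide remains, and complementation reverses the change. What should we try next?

Best answer: Most people would suspect a polar effect, but rescue by the gene itself would dispose of that.

Notice instead that you are judging one processing step from material that has already been through others. Breakdown products carry the composition of whatever was broken down, so a product can be present without being made on the spot.

Your fragments come from the wall, where a periplasmic L,D-transpeptidase also generates tripeptide stems. Leftover tripeptide could therefore make you discard a real carboxypeptidase, while extra tetrapeptide could make you accept a false one. Losing either enzyme pushes the pool toward tetrapeptide.

Search your runs for UDP-MurNAc-tetrapeptide, which becomes abundant without the carboxypeptidase but stays undetectable without the transpeptidase. Next, digest sacculi with muramidase, looking for the loss of 3-3 cross-links and tripeptide stems that marks a transpeptidase mutant. Finally, delete the importer gene ampG in both backgrounds and analyze cells and supernatant. If your enzyme is cytoplasmic, the anhydro-tetrapeptide difference should disappear.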